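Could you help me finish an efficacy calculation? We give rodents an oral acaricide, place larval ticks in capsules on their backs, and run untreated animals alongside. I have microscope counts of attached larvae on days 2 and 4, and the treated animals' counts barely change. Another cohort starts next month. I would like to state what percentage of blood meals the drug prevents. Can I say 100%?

Most people would subtract day 4 from day 2, but that tends to overstate efficacy because microscopy misses many feeders and newly visible larvae mask departures. Don't claim 100%, even with caveats. Say completed feeding was not measured.

Next month, infest hosts equally and cage each over water. Collect replete larvae twice daily from infestation through day 4, or longer if feeding continues. Calculate 100 × (C − T) / C from the mean yields per control (C) and treated (T) host. Repeat with molted nymphs about eight weeks later. List each animal's yield, since one underdosed host can supply every survivor.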